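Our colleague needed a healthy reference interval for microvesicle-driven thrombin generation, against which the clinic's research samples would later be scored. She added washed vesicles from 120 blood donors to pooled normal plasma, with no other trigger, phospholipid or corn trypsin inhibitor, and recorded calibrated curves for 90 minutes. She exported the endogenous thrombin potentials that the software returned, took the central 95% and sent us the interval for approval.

This interval probably sits too high. Despite those omitted reagents, the plasma's tissue factor pathway inhibitor (TFPI) leaves weak samples with unfinished, poorly repeatable curves, which return no value. She should count the missing donors, then rerun everyone in plasma incubated with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. That plasma should come from low-contact-activation citrate tubes to keep blanks flat. Evidence is limited, so she must confirm flat treated blanks and complete donor curves. Clinic samples will need identical conditions.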